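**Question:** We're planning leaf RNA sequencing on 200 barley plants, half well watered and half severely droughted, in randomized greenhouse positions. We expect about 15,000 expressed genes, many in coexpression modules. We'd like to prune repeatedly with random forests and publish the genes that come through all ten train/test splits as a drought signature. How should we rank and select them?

**Best answer:** Two things shape the choice: you demand complete agreement between runs, and your predictors are redundant. Agreement punishes any wobble in rank, as one bad placing removes a candidate. Redundancy hides the damage, as the remaining predictors do the same job.

Genes within a module can replace each other, and severe drought will probably be recognizable from a handful. You could therefore get excellent accuracy with a signature that badly understates the response.

The ranking metric may determine whether you get a signature at all. In microbiome data, averaged Gini importance can select more reproducibly than SHAP with no clear difference in accuracy. Experience elsewhere is mixed, and transfer to barley needs checking.

Start with 20 forests in each training set, giving each its own seed and validation subset. Average their normalized Gini importances, sort them in descending order, and keep genes above the knee, the point farthest below the line joining the curve's ends. Refit for up to five rounds, recording lists and median AUC. Run SHAP through those same splits and compare how often each gene is chosen. If the top-scoring round has only a few unanimous genes, go through the preceding rounds for informative genes that the classifier could do without.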